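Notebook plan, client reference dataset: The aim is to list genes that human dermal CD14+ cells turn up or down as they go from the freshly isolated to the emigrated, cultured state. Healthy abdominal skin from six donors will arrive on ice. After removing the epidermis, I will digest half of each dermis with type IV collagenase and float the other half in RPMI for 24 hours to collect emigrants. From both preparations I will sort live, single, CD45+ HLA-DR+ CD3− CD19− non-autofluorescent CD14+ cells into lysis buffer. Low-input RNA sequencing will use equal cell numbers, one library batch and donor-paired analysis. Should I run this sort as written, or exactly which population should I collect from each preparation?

What I will record is the average RNA content of whatever falls inside a CD14 gate after two isolation methods. What I want is the change within one kind of cell. Those agree only if the gate catches the same cells both times, and while digestion releases cells whether or not they can move, floating selects the ones that leave.

Excluding autofluorescent cells removes most resident macrophages, but the remainder is still mixed. It contains CD1c-negative, macrophage-like cells and CD1c-positive cells with dendritic features. I expect the latter to emigrate more readily, so their share could rise substantially in the medium, although results on this differ between labs. Macrophage genes would then appear to fall and dendritic genes to rise even if no cell changed its expression. That would look convincingly like maturation. Equal cell numbers and donor pairing cannot correct it, because the same selection would recur in every donor.

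Adding CD1c addresses this at the sort. The positive fraction is the better match, since the negative fraction may be plentiful in the digest but represented by a few atypical emigrants. CD14 and CD1c can themselves shift in culture, so matching markers does not prove ancestry, although it removes the most obvious mixture. The narrower gate costs cells, which low-input sequencing should tolerate.

Collagenase can induce stress genes, but some handling is inherent in the freshly isolated state I am describing. Type IV should preserve these surface markers adequately. Removing the epidermis and requiring CD14 largely excludes Langerhans cells, and one library batch avoids a technical split between conditions.

I will add CD1c and collect live, single, CD45+ HLA-DR+ CD3− CD19− non-autofluorescent CD14+ CD1c+ cells from both preparations, setting the boundary with a fluorescence-minus-one control for each. I will label the dataset as that subset. I am fairly confident the original gate risks confusing selective emigration with gene regulation, though I cannot predict by how much.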